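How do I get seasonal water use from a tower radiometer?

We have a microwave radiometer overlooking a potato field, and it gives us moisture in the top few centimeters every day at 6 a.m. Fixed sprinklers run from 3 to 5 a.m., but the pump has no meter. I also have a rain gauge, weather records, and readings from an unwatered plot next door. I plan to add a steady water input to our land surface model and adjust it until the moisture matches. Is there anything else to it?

Yes. Put the water into the model between 3 and 5 a.m. Pulses can leave modeled soil wetter on average than the same amount applied steadily, probably because less evaporates. A steady input then needs extra water to match your readings, and averaging readings over the day would not remove the difference. An offset of just 0.01 cm³/cm³ can move the answer by 20% or more, so your total could be about half again too high.

1. Run equal totals under the sprinkler and steady schedules, and compare mean moisture at 6 a.m. Vary the total to get S = Δmoisture/Δirrigation. The steady assumption's error is roughly (sprinkler moisture − steady moisture)/S.
2. Use the unwatered plot to check for an offset between model and radiometer. Don't rescale the potato readings to an unirrigated model's climatology, since that erases your signal.
3. Divide the season into windows of 16–24 days. Below about 10 days, starting moisture tends to control the fit.
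4. Draw about 100 candidate amounts per window, each applied during the real sprinkler hours. A range reaching much further above the likely amount than below it turns noise into overestimation, especially in rainy periods.
5. Weight each run by exp(−Σ(observed − simulated)²/(2σ²)), where the sum covers the window and σ is the standard deviation of the observation error. Scale the weights to sum to one.
6. Subtract gauged rain from the weighted mean water input to get irrigation. Resample the model states by weight to begin the next window.
7. Try recovering known, simulated amounts with both schedules, and choose your window length from those runs. Judge the seasonal total, because weekly correlation can look excellent despite a large bias.

The sizes I quoted rest on one model at one heavily irrigated site, and other labs' results are mixed. Steps 1 and 7 will show whether they apply to your field.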